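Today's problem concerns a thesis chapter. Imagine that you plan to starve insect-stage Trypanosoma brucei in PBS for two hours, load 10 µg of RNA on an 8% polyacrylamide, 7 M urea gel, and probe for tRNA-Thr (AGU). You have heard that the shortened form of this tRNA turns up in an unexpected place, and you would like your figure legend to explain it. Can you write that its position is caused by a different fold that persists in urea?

No, you can offer that only as a suggestion. Let us start with what you can assert. Under these conditions, tRNA-Thr without its 3′ CCA runs above the intact form. It is three nucleotides shorter, yet it travels more slowly, so anyone who labels by length gets the pair backwards.

The likeliest reason is the loss of the tail itself, given that fed and starved cells have similar nucleoside modifications. A fold that survives urea is one way that could work, though an adduct or chemically altered end might instead be responsible.

Your legend also needs evidence for which band is which. Remove amino acids with mild alkali, then run the RNA with and without adapter ligation, guided by a splint that accepts only a full CCA end. Probe the body of the tRNA, and the band that shifts is the tailed one. Notice that this tells you about ends, and says nothing about folding.

Once your blot agrees, write: "Tailless tRNA-Thr migrates above intact tRNA-Thr, most likely as a consequence of tail loss." Save folding for the discussion.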